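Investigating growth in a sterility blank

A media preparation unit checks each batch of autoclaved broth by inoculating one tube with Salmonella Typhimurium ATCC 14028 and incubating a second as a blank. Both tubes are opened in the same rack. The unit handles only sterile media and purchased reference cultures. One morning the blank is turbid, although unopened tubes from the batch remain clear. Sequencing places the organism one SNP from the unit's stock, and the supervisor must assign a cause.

Record this as cross-contamination from the control. Such a match needs more investigation when the isolate comes from a patient, food or the environment, because descendants of ATCC 14028 circulate in those places and can be indistinguishable from stocks by core genome. Here there is no specimen through which an outside descendant could have arrived. The unit receives none, and the stock was open beside the blank. A difference of one SNP is ordinary variation among subcultures.

Follow the usual corrective procedure.

1. Invalidate the check and hold the batch.
2. Review the order of work, labelling and pipetting for opportunities for splashes or mistaken inoculation.
3. Disinfect the rack, equipment and work surface, and discard opened consumables.
4. Repeat the check with unopened tubes, closing and removing the blank before opening the reference culture.
5. Release the batch if the blank stays clear and the other acceptance criteria are met.

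Exposure interviews and searches for related field isolates are unnecessary, because the handling history already explains the growth.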